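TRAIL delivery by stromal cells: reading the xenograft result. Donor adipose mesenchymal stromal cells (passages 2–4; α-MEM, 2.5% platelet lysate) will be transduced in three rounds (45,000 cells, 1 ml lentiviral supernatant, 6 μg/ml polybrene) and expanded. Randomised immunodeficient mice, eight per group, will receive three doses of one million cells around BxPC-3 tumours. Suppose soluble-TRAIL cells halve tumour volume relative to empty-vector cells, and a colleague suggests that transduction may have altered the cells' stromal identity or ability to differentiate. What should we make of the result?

Your colleague's mechanism is possible, since polybrene can slow stromal cell proliferation, and repeated transduction and expansion can favour some subpopulations. However, the empty-vector cells pass through the same polybrene, virus exposure, expansion and injections. To explain a halving of tumour volume, a change would have to be both large and specific to the TRAIL arm, which is unlikely with comparable vector doses. The cells also need only survive and secrete to deliver TRAIL, so reduced differentiation would not undo the result.

What differs between arms is TRAIL expression itself, which could conceivably harm the producer cells and leave fewer to support tumour growth. Mesenchymal stromal cells are generally resistant to TRAIL, though, whereas BxPC-3 cells are sensitive, and the protein is released right beside the tumour. Direct action on the cancer cells is much the likelier explanation.

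I would take the result as evidence that soluble TRAIL delivery halves tumour volume relative to matched control cells in this model. Surface markers and differentiation assays would help characterise the cell product, but this comparison does not depend on them.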